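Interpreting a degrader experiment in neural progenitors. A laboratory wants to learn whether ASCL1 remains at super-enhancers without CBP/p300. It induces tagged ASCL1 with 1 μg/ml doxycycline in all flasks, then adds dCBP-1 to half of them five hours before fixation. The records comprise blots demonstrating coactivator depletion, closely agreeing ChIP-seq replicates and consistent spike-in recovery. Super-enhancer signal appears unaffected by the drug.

The one protein missing from the blots is ASCL1 itself, although it is expressed from an inducible promoter in cells given a drug that alters transcription. Within hours, CBP/p300 degradation can raise such expression. The enlarged pool may then sustain ChIP signal despite weaker binding by each molecule, and none of the listed controls would expose it. This masking is a deduction from limited evidence in one cell line, so it must be checked locally.

Begin with a quantitative immunoblot of nuclear tagged ASCL1, keeping the original timing. Should the arms differ, test a range of doxycycline concentrations with dCBP-1 and adopt the one that restores the control level. Arithmetic correction is a poor substitute, because occupancy need not scale linearly with concentration.

Repeat the ChIP with abundance and depletion verified in the same harvest. Examine initially coactivator-rich sites apart from coactivator-poor ones, and corroborate with a catalytic inhibitor, also at matched expression. Signal that still persists shows that ASCL1 has little need of CBP/p300 to remain bound for those five hours.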